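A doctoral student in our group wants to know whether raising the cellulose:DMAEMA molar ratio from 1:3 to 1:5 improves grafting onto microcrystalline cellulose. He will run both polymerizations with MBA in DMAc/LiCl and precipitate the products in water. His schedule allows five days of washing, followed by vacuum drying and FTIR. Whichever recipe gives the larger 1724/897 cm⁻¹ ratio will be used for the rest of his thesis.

As written, this comparison would rank the recipes by total PDMAEMA. Both generate discrete microgel particles, and these are the source of most of the ester absorption in a direct precipitate. Five days in water will not get rid of them. He should expect readings about ten to twenty times those of material cleared of particles, so the winner might simply be the recipe that makes more microgel.

The essential change comes ahead of precipitation. Each mixture should be thinned fivefold with DMAc/LiCl and centrifuged at 1,448 × g for 10 minutes. The supernatant then goes through a 10–16 µm sinter, and only the filtrate goes into water. Washing, drying and FTIR can follow as scheduled.

The smaller band he obtains is not necessarily from grafts. Cellulose solution blended with independently polymerized DMAEMA/MBA, then worked up identically, will indicate the carry-over for each recipe.

I recommend that he add the separation and these blanks, and choose his thesis recipe from the separated readings.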